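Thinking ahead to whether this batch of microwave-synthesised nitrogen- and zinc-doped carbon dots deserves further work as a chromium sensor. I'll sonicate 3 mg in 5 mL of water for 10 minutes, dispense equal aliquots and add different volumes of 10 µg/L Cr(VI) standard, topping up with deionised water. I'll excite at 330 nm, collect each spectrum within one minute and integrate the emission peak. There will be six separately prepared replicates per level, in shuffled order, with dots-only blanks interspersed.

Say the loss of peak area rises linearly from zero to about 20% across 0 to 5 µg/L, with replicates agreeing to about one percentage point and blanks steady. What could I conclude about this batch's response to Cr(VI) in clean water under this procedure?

Equal aliquots topped up to the same volume rule out dilution as the cause of the loss, while steady blanks and shuffled order rule out lamp drift or settling of the stock posing as a concentration trend.

Quenching might not be complete within a minute. For that to spoil the calibration, though, the signal would have to change enough that small differences in reading time mattered. Those differences are already included in the six separately prepared replicates, which agree to about one percentage point against a 20-point response. Any unfinished quenching is therefore reproducible enough under this procedure, and the same timing can simply be kept.

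The slope is about 4 percentage points per µg/L, so the scatter corresponds to roughly 0.25 µg/L. If the blanks scatter similarly, three standard deviations gives a rough detection limit of 0.75 µg/L.

This batch would have a sensitive, repeatable, linear quenching response to Cr(VI) in clean water up to 5 µg/L when read within one minute, and it would deserve further work as a sensor.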